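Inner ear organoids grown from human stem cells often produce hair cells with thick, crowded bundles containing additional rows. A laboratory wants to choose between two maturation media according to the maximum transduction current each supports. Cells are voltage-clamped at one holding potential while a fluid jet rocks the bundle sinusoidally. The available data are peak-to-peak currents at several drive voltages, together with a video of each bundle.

Begin with N working channels, each passing current i. The quantity sought is Imax = Ni. If the inhibitory half-cycle shuts the channels and the excitatory half opens a fraction f1, the recorded peak-to-peak current is I1 = f1 × Ni.

In a crowded bundle, some rows probably move too little, so f1 can remain below one even on an apparent plateau. Greater drive might raise f1, but it can also tear rows apart and reduce N. Both gentle and forceful stimulation can therefore read low, and the medium giving more crowded bundles may be unfairly penalized.

We need to raise the fraction while preserving N. An excitatory offset can do this, giving I2 = f2 × Ni for an identical second burst. Division removes the unknowns:

R = I2/I1 = f2/f1.

Since f2 cannot exceed one, an R above one implies that the first burst missed at least 1 − 1/R of the maximum. The procedure follows.

1. To preserve N, increase the sinusoid only until the current levels off, below drives that separate pilot bundles.
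2. Deliver burst, step toward the tallest row, and burst. Try five cycles at 50 Hz and a 100 ms step, resting several seconds between sweeps.
3. Pilot the second burst during and just after the step, then fix the timing. With a held offset, verify that the channels still close.
4. Enlarge the step cautiously from a quarter of peak drive until I2 stops rising.
5. Report I1, I2 and R, estimating Imax from the largest reproducible current. R near one with flat peaks supports saturation, while R below one suggests adaptation, rundown or injury.
6. Repeat a small stimulus, rejecting sweeps after splitting or lasting loss.

Experimental support is limited to immature cells of one mouse mutant, so check that your gain disappears without the step. Nothing here guarantees f2 = 1, and unsaturated values remain lower bounds.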